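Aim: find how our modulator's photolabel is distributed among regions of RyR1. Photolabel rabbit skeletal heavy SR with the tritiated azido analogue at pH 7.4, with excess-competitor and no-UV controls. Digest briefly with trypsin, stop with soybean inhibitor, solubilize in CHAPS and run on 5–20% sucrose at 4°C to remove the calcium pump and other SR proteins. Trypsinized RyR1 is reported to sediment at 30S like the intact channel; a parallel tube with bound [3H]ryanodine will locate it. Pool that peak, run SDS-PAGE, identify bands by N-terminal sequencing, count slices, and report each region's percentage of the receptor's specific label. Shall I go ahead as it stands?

My percentages will describe the tritium that ends up in identified bands, so I need to consider whether that fairly represents the tritium originally on the receptor. Noncovalently bound analogue should separate in SDS, and the competitor and no-UV samples cover nonspecific labelling. The ryanodine is in a parallel tube, so its counts can't contaminate mine. Counting efficiency should also be similar among slices processed alike.

Partial digestion will give overlapping fragments, but an N-terminal sequence and an apparent mass should place each well enough for broad regions. I am using sequencing only for identity, so unequal sequencing yields won't weight the answer.

The step I am less comfortable with is taking the 30S peak as the whole receptor. That sedimentation value says most of the mass stays together after cleavage, and ryanodine binding says the pore region survives. Neither says that every segment stays aboard. A 5 kDa piece is under one percent of a subunit, so losing it would leave the peak apparently unmoved, yet it could carry most of my label, which is concentrated wherever the azide reacted. Trypsin favours exposed, flexible stretches, and I have no reason to assume the label avoids them. A released piece would stay near the top of the gradient with the discarded proteins, while a tiny retained one could run off the gel. Either way, the remaining bands would show convincing competition and still add up to one hundred percent.

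I'll go ahead with one addition, an undigested portion of the same labelled membranes, with its competitor control, run directly on a gel that resolves intact RyR1 from the pump. The specific counts in that band, per amount of starting membrane, will be my denominator, allowing for gradient recovery using the ryanodine tube. Any substantial shortfall will be reported as unassigned label. Selective loss is a risk that may well not materialize, but I am confident the original scheme could not have revealed it.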